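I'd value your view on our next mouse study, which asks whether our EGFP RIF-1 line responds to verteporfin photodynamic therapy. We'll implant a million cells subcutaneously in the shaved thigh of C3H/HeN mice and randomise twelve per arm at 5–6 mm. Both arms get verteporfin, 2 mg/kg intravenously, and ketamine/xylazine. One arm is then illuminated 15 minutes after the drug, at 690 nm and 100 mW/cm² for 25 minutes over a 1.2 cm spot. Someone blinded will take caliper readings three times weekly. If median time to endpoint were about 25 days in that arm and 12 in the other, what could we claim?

Fifteen minutes after injection, much of the verteporfin is still circulating, so the tumour's vessels take much of the injury as you deliver 150 J/cm². Over the next minutes to hours, flow fails and tumour cells lose their oxygen supply. Your spot covers a 5–6 mm tumour with a good margin.

Could those cells be responding to the laser alone? EGFP absorbs blue light and essentially nothing at 690 nm. At 100 mW/cm², I would expect roughly a few degrees of warming in an anaesthetised mouse that tends to cool. Doubling time to endpoint through heat would require sustained temperatures around 43°C or above, which is unlikely here.

Over the following days, dying cells release EGFP, a foreign antigen in these mice, so immunity could contribute to the delay. Both arms carry it, however, and any immunity provoked by treatment is part of this line's response. It only limits extrapolation to parental RIF-1.

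You could claim that your EGFP RIF-1 tumours respond to this verteporfin photodynamic regimen, with median time to endpoint roughly doubled, a delay of about 13 days over drug without light. That demonstrates tumour growth delay, without establishing cure or separating vascular, direct and immune killing.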